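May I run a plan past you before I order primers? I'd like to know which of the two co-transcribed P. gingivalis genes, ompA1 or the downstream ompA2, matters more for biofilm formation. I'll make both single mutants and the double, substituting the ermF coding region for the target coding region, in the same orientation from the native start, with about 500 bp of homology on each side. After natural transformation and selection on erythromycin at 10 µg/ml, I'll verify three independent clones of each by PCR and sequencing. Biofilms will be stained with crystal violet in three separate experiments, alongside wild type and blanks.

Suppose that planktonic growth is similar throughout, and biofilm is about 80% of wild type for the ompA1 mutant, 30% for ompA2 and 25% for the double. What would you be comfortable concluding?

My first thought is polarity, because the genes share a transcript and replacing ompA1 could alter expression of ompA2. But this is a coding-region swap in the same orientation, using the native promoter and adding no terminator, so transcription should continue as before. I would just make sure the primers preserve the intergenic region and the ompA2 ribosome-binding site. The supposed results also limit the worry. If the swap silenced ompA2, the ompA1 mutant would resemble the double at 25%, yet it retains 80%. A modest fall in ompA2 could account for some of that 20-point loss, but that would make ompA1 even less important. To reverse the ranking, the swap would have to raise ompA2 enough to conceal a large defect, which is unlikely without an added promoter.

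I also wonder whether losing OmpA2 destabilises OmpA1, since these outer membrane proteins can associate. That could contribute to the ompA2 phenotype, but it cannot be the main explanation, because removing OmpA1 altogether costs so little. Deleting ompA2 also takes biofilm from 80% to 25% when ompA1 is already absent. Similar planktonic growth argues against a simple growth defect, and agreement among independent clones would make secondary mutations unlikely.

I would be comfortable concluding that ompA2 matters substantially more than ompA1 for biofilm formation in this strain under these conditions, as measured by retained crystal violet biomass. The contribution of ompA1 is small at most, and I would not read much into 30% versus 25%. The double is close to the 24% expected from multiplying the single effects, so there is no sign of strong redundancy. Complementing ompA2 would strengthen the assignment, and the assay does not say whether the effect is on adhesion itself or on envelope properties more generally. I would order the primers as planned.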